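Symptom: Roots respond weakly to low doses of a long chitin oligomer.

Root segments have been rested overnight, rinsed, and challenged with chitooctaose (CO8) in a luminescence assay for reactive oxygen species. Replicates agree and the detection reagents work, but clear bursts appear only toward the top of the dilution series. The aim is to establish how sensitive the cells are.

Likely cause: The tissue is digesting the elicitor. With Medicago roots, expect chitinases to cut about half the CO8 into weaker fragments within 10 minutes. Extra washes cannot be relied on, as living tissue retains and releases enzymes.

Remedy: Inhibit digestion throughout the measurement.

1. Soak rested segments in 1 mM acetazolamide for 30 minutes. Aim for 0.1% DMSO and make sure the compound dissolves.
2. Exchange the soak for 200 µL containing CO8, 10 µg/mL horseradish peroxidase, 20 µM luminol and, crucially, 1 mM acetazolamide again.
3. Start reading at once and capture the entire burst.
4. Run a parallel solvent-only dose series, subtract each series' no-CO8 blank, and report both half-maximal doses (EC50s).

Verification: Slower loss should strengthen the burst, but the size of any EC50 shift is not established. Follow CO8 in the bath by MALDI-TOF mass spectrometry. Because acetazolamide also inhibits carbonic anhydrases, match pH and test it on flg22 responses and tissue-free peroxide luminescence.

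Exceptions: Leave it out if measured loss is negligible or you want the natural response, degradation included.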